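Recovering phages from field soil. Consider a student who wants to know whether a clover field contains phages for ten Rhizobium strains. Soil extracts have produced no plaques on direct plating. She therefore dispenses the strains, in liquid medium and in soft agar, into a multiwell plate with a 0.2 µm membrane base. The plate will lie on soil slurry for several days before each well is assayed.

The customary cover is a loose lid, which aerates cultures but permits losses that the slurry does not dependably replenish. Broth titres suffer, and agar may yield nothing. She should instead bond adhesive PCR film to all the well rims, avoiding pressure on the membranes. Phages cross without an evaporative current, and limited ventilation is compatible with enrichment on aerobes.

Wells that end with less liquid require a better seal and another attempt. Direct evidence on covers is slight, so a host that grows badly under film should be tested over a reservoir containing a known phage.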